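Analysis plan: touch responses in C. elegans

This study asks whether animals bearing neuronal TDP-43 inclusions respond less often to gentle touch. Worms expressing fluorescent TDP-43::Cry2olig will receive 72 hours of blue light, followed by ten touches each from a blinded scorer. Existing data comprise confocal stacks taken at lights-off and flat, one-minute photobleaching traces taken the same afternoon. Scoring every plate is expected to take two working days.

Inclusion lifetime will be measured before scoring is scheduled. A minute of photobleaching data cannot reveal losses over hours, and inclusions that are immobile after six dark hours can dissolve at around twelve. Second-day scores could therefore come from animals with few inclusions. That timing is approximate and reports from other laboratories are mixed, so we will verify it in this strain.

Cohorts will be imaged 0, 1, 6, 12, 16 and 24 hours after lights-off, each only once because blue excitation can reactivate Cry2olig. Cry2olig-only animals will run alongside. From counts along the first 20 micrometers of neurite, we will calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N and D are the illuminated and age-matched unilluminated means. Mainly nuclear fluorescence in intact neurons will confirm reversal.

Illumination will be staggered so that every plate is scored while R is near one, with siblings imaged at scoring. Responses will be compared with the same strain kept dark and with illuminated Cry2olig-only worms. Any scores collected after overnight darkness will be analyzed separately as recovery data.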